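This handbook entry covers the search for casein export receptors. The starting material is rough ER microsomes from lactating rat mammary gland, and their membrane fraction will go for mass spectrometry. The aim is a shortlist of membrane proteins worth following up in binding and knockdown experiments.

1. Skip carbonate. It leaves some luminal β-casein that can float with these membranes, so soluble proteins could reach your shortlist.
2. Incubate microsomes in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin (30 minutes, 4°C, protease inhibitors). This removes β-casein more thoroughly.
3. Pellet at 110,000 g for 1 hour, wash and float through sucrose to isolate membranes.
4. Blot for β-casein itself, because other luminal markers cannot vouch for it. Submit only calnexin-positive fractions cleared of it.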